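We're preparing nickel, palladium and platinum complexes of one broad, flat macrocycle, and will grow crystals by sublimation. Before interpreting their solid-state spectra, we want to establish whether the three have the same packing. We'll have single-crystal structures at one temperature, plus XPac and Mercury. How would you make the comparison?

Your claim covers the entire crystal, whereas the software can succeed on a piece of it. Differences outside that piece leave the score untouched, so unlike structures can pass as alike.

With elongated organic molecules, XPac sometimes reports 3-D similarity from alternate molecules only, and Mercury's standard 15-molecule cluster can stay within one double layer. I'd suspect the same of your plates, though only inspection will tell. You might then credit the metal with a spectral shift caused partly by stacking.

For each pair, run XPac on the macrocycle atoms and check that the construct leaves no molecule out. In Mercury, allow molecular differences, start at 20% and 20°, and compare 30 molecules if your computer permits, or at least 20. Rotate the overlay to verify that it spans more than a double layer, and add molecules if it doesn't. Treat the complexes as isostructural only when both the construct and this overlay are complete.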